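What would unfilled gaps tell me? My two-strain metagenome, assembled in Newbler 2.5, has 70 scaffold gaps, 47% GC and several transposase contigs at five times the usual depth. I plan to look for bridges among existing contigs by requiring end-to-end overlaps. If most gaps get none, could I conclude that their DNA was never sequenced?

You would be treating "failed my criterion" as "absent", which goes wrong whenever some real cases can't meet the criterion. Cell biologists who count only visible organoids likewise miss progenitors whose clones are small.

Your empty-looking wells are the gaps containing repeats. A collapsed transposase contig often carries one locus's flank on its tip, and so overlaps imperfectly at its other loci. You could end up resequencing DNA you already have.

Before concluding anything, BLASTN each flank's gap-facing 1,000 bases against all contigs. Accept correctly oriented local matches extending into the gap, initially above 95% identity, even with an unaligned repeat tip. Check whether that tip matches another gap's flank, which would support this explanation. Then remove it, retain the unique flank, and count the shared bases once.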